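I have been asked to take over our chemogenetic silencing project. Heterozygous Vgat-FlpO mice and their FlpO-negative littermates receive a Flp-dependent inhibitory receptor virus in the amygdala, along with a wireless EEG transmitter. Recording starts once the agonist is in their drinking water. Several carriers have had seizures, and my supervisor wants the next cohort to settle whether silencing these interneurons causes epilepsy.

My groups differ in genotype as well as silencing. Vgat-FlpO heterozygotes can seize after injection and implantation alone, perhaps half or more of them. That evidence is thin, so I must measure our own background. I will randomize carriers to receptor or reporter virus, allow two weeks of recovery, and record at least a week of continuous video-EEG before giving everyone agonist. My effect is the mean change in daily seizures in silenced carriers minus that in control carriers. If they seize at baseline, I can claim at most that silencing worsens epilepsy.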